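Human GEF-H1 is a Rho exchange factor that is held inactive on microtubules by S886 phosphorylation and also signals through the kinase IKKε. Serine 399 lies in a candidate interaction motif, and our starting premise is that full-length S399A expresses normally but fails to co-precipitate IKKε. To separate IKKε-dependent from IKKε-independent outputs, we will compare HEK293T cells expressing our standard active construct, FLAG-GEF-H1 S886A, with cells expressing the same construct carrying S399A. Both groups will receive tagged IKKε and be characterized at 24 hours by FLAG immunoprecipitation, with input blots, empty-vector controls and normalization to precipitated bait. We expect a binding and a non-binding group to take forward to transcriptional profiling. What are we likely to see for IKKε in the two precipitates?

The immunoprecipitation is well controlled. Inputs will reveal unequal expression, empty vector will expose nonspecific recovery, and normalization will account for differences in bait. Since S886A should release GEF-H1 from its inactive pool, IKKε is expected in that precipitate.

The second prediction requires a further step. The premise concerns S399A in a protein whose S886 can still be phosphorylated, whereas the proposed non-binder is the S399A/S886A double mutant. Whether the defect carries over depends on why S399A fails. If S399 supplies an indispensable contact, binding should remain lost. If the substitution instead favours the inhibited state, or impairs a step leading to S886 dephosphorylation, S886A would bypass it. Even a weakened contact could be masked when more GEF-H1 is free to meet overexpressed IKKε.

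Nothing stated establishes an indispensable contact. The motif is only a candidate, and normal expression says nothing about localization or phosphorylation. Meanwhile, the chosen background removes a known restraint on the protein's availability, so it cannot be treated as neutral. This matters because even partial binding could sustain signalling, causing IKKε-dependent transcripts to be classified as independent.

My working expectation is therefore IKKε in both precipitates, possibly reduced in the double mutant, although the facts cannot exclude complete loss. The groups should not yet be designated binding and non-binding. Run the planned precipitation with wild-type and single S399A constructs alongside, so that rescue by S886A can be distinguished from failure to reproduce the premise, and proceed to profiling only if IKKε recovery with the double mutant falls to the empty-vector background.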